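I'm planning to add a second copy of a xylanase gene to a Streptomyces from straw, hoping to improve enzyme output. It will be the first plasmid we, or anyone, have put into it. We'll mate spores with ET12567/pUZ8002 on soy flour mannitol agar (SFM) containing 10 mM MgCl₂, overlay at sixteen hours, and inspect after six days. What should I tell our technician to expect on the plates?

You are asking for a description of success in a strain where nobody has seen it. Both the number and the appearance of colonies in a standard method reflect the organisms it was developed with. A newcomer can depart from either, so a confident description may teach someone to overlook a good result or to accept a needless failure.

Your technician might see the familiar powdery colonies. There might also be none, because SFM can be entirely unproductive for mating even when growth is fine, an effect that remains unexplained. Or there might be creamy, shiny colonies without spores, which look like contaminants but can be exconjugants reversibly altered by the magnesium. In the last two cases, the plates would probably be binned on day six.

Since the agar can decide whether you get anything, include casein starch agar in this first mating. Per liter, it takes 10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar, at pH 7, plus your usual magnesium. Test the methylating donor S17-1 on both media too. Gains of ten- to thirtyfold are possible, though the evidence is limited and isolates vary. Tell your technician to keep everything for at least ten days, move odd colonies to selective agar without added magnesium or calcium, and identify them by amplifying both integration junctions.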